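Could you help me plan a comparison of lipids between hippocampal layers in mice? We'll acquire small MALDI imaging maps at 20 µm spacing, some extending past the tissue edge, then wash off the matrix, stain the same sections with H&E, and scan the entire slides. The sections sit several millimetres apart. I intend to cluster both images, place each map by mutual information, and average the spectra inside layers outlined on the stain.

A MALDI map comes from firing a laser at each point of a grid, so tissue and matrix-coated glass both yield spectra and receive cluster labels. Your scan likewise contains tissue and wide empty stretches. With clustered infrared maps, mutual information (MI) tends to peak in such stretches, even when they have their own label. That could happen here and invalidate your layer averages.

Check with a few maps that you can place by anatomy. Match the pixel sizes, assign off-tissue pixels 0 in each image, and cluster the remainder. The first alternative to try is restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Count background in MI. The fraction of pixels off tissue in both images is b, and in only one is m. Use a single log base and omit the last term when b = 0.

Run identical searches at α = 0, which is plain MI, and 0.25. If only 0.25 misses, inspect the masks. If it finds the anatomical positions, place all maps with it and then extract your lipid averages.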